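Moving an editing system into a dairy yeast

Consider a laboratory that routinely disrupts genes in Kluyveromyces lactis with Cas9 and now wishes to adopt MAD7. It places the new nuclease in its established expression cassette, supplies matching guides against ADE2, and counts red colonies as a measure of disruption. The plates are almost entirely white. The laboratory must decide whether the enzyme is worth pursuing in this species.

The customary response is to optimize codons while keeping the inherited nuclear localization signal, usually SV40. This leaves a potentially decisive variable untested. In Komagataella phaffii, the native Set7 signal can improve MAD7 editing about tenfold, whereas host recoding can eliminate it. That preference may not transfer between species. Therefore, combine several coding sequences with SV40 and with candidate native signals, one C-terminal copy each. Keep promoter and guide constant, score 40–70 random colonies per combination, and record transformant yield. Confirm the best pairing at other genes before judging the enzyme.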